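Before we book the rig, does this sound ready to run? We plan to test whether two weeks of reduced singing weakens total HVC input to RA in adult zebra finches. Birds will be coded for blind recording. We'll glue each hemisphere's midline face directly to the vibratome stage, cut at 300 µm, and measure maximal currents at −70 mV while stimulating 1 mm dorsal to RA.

One thing to examine is that your outcome depends on how much wiring survives the preparation. When fibers cross a section at an angle, small differences in alignment change how many remain whole, and those differences get added to the biology.

Gluing directly to the stage gives straight parasagittal slices. Although HVC and RA line up in that plane, their axons probably don't stay in it. Both groups would then yield reduced currents, leaving less in which to detect a decline. Any systematic difference in mounting could also pass for pruning caused by singing less.

I'd add a short pilot, because an angled cut appears to preserve HVC connections that yours would lose. Mount one hemisphere per bird on a wedge of about 26°, medial face on the slope and dorsal edge lowest, and mount its partner as planned. That angle comes from one laboratory's experience, so let the maximal evoked current be the judge. Confirm each maximum by tripling the stimulus, and measure single-fiber currents from successes at 25–75% failures. If the wedge gives bigger maxima with similar single-fiber currents, adopt it. Otherwise, verify its direction and try nearby angles. Then cut both groups with exactly the same geometry.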